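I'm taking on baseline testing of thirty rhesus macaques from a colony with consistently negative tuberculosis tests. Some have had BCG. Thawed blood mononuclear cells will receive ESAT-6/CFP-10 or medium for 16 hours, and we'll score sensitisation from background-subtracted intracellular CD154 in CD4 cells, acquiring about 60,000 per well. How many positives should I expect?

BCG cross-reactivity comes to mind first, but BCG lacks both antigens.

The harder issue is that I'd be looking for nearly nothing with a marker that may be far from silent at baseline. Taking one sizeable number from another leaves sampling noise, along with any non-specific response to stimulation, so true negatives needn't read zero.

In people, overnight CD154 can be positive in many who test negative for infection. That is unexplained and inconsistent between labs, so I can't give a number for macaques. I suspect we'd see more positives than the colony's history warrants, and wrongly doubt healthy animals.

I won't label any animal sensitised on CD154 alone. I'll add IFN-γ, TNF and IL-2, and score cells making any of them. Borrowing the human rule, I'll require at least threefold background and a false discovery rate of at most 0.01, from one-sided Fisher's tests with Benjamini–Hochberg correction. That should give few positives or none. To check, I'll request archived cells from known infected macaques, and see whether each readout distinguishes them from known negatives.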